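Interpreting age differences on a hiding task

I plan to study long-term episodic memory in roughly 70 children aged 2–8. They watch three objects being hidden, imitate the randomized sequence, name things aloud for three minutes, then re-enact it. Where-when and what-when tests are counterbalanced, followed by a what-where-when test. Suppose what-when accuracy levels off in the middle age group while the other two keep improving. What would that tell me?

The two measures that keep improving both involve location, so it is worth asking whether they simply track visuospatial working memory. That also develops over these ages, and naming things aloud blocks verbal rehearsal better than spatial rehearsal. But to explain your pattern, children would have to keep the sequence actively in mind through three minutes of a competing task. Unrehearsed working memory lasts seconds, and young children are poor at sustained, deliberate rehearsal. Working memory may influence how well they encode the sequence, but delayed performance should mainly reflect retrieval from long-term memory. Your immediate imitation scores will help show whether the age differences were already present at encoding.

I would also look at the height of the plateau. Three objects allow only six orders, so if the middle group is already nearly perfect, the test has no room to show further development. If accuracy levels off clearly below the maximum, that concern falls away. You can see this directly in the scores, and would only need a longer sequence if they bunch at the top.

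With that checked, I would read the result as evidence that components of episodic memory follow different developmental courses. Remembering the order of objects reaches a stable level earlier on this task, while remembering the order of places, and combining object, place and order, continue to improve. Because where-when improves too, the later gains need not reflect a special three-way binding ability, since better spatiotemporal memory could account for both. Counterbalancing makes test order an unlikely explanation for the contrast between the two pairwise tests, although the combined test always comes last and is less directly comparable.

Support the claim with an age-by-test interaction, allowing for each test's chance level, and ask whether what-where-when still improves with age after accounting for the two pairwise scores. Your conclusion would apply to retention over minutes, with retention over days remaining a separate question.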